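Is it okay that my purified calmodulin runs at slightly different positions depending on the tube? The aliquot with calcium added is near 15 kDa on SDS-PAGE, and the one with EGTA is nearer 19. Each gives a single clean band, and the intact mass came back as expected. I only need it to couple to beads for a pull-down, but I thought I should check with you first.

Yes, that's just what healthy calmodulin does. It binds calcium even in SDS and runs faster in that more compact form, so about 15 kDa with calcium and 19 with EGTA is normal. With clean bands and the right mass, you're ready to couple.

For CNBr-activated or NHS-activated Sepharose, first remove any Tris, glycine or ammonium salts, which compete for the resin. Exchange into 0.1 M sodium bicarbonate, 0.5 M NaCl, pH 8.3, and use about 1 to 2 mg of calmodulin per mL of beads. Wash the resin with cold 1 mM HCl, add the protein promptly, and rotate for two hours at room temperature or overnight at 4 °C. Block with 0.1 M Tris, pH 8, for two hours and wash well. Check coupling by running the input and supernatant on a gel, since calmodulin lacks tryptophan and absorbs weakly at 280 nm.

For the pull-down, bind and wash in 1 to 2 mM calcium, avoiding phosphate buffers, and elute with 5 mM EGTA. Blocked beads without calmodulin will reveal background binders, and a parallel sample in EGTA will show which partners need calcium.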